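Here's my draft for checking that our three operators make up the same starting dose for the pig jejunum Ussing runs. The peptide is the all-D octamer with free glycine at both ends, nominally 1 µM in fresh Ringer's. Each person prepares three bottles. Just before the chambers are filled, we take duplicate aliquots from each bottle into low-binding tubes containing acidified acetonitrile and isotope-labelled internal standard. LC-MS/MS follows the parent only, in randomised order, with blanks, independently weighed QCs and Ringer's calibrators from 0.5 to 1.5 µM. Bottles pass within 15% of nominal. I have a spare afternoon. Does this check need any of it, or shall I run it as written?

The peptide goes from stock into fresh Ringer's, waits in a bottle, and is sampled before the chambers are filled. At no point on that route does it meet jejunum, so brush-border peptidases, mucus and tissue uptake cannot affect this measurement. The terminal glycines are achiral and so are not themselves D residues, but whether an enzyme could trim them matters only after tissue contact. Fresh buffer supplies no such enzyme, and appreciable spontaneous hydrolysis is unlikely during an ordinary bench wait. Following only the parent is appropriate, since intact peptide is the dose.

While it waits, some peptide could stick to the bottle, which is a plausible risk at 1 µM. But you sample at the moment of use, so that loss would lower the measured concentration just as it lowers the starting dose. It is among the things this check is there to detect. The aliquot then enters a low-binding tube with acidified acetonitrile, which discourages further adsorption, and from that point the labelled standard shares its losses.

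At the instrument, Ringer's salts could suppress ionisation, but the calibrators contain the same salts and the internal standard tracks the effect. Randomisation keeps drift from masquerading as an operator difference, blanks reveal carryover, and independently weighed QCs expose an error in the calibration stock. The acceptance range of 0.85 to 1.15 µM lies comfortably inside the curve. Three bottles per person, sampled in duplicate, also let you distinguish preparation scatter from analytical scatter well enough for a pass limit of 15%, even if subtle differences between people go unresolved.

Nothing between making the bottle and measuring it leaves a gap that an extra experiment would usefully close. Keep your afternoon and run the check as written.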